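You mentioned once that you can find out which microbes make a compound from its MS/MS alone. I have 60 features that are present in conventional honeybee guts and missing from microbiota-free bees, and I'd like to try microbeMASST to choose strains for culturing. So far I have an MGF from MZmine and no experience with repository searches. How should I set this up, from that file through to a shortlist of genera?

Use microbeMASST to find cultures containing matching spectra, treating those microbes as candidate producers.

1. Check that your MGF has a precursor mass and MS/MS for each feature. Collapse adducts and in-source fragments, and flag spectra with few peaks.

2. Try one at masst.gnps2.org/microbemasst by pasting its peaks and precursor. Start with 0.02 Da tolerances for high-resolution data, cosine 0.7, four matched peaks and analog search off.

3. Run all 60 using the batch scripts in the microbe_masst GitHub repository, or by hand, saving the trees and match tables.

4. Rescore every hit before counting, because the fast search compares simplified spectra and can overrate matches. Fetch each original scan by its universal spectrum identifier (USI) through the GNPS spectrum resolver, recompute the cosine on unfiltered peaks with the Python package matchms, and reapply your cutoffs. Inspect borderline mirror plots, and set aside matches also common in blanks or media.

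5. Rank genera by convincing features, fraction of their files matching and support across datasets, since raw counts favor heavily sampled taxa.

6. Choose three to five genera that also occur in your bees, ideally using your own sequencing.

Bee specialists such as Gilliamella, Snodgrassella and Bombilactobacillus may be poorly covered, so a missing match doesn't exclude them. If hits are sparse, try analog search or screen those directly alongside bee Lactobacillus and Bifidobacterium.

Confirm production on your own LC-MS method against uninoculated medium. Include pollen-supplemented cultures, since some features may be microbial products of dietary compounds.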